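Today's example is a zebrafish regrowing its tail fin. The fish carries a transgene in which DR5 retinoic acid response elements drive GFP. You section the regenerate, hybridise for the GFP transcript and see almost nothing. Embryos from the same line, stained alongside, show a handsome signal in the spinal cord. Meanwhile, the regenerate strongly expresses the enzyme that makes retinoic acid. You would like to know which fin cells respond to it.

What have those embryos actually told you? They show that the probe works and that the transgene responds in embryonic spinal cord. Its sensitivity in an adult fin remains untested.

The late chick tailbud shows why this matters. It has active retinoic acid signalling, yet RARβ, a DR5 target, stains faintly. Crabp2, with DR1/DR2 elements, reveals the response. Different receptor combinations might explain this, but that is unproven, and the best marker in a chick may fail in a fish.

So choose several candidate targets with differing response elements, including a crabp2 gene. Treat matched regenerating fish with vehicle, a receptor antagonist or a synthesis inhibitor, at doses you have established for fins. Keep treatment short enough that the regenerate stays healthy, because lost cells also mean lost staining. Develop the sections together, and score epidermis and blastema separately.

Keep the targets whose staining falls in the fin when you block signalling, and draw your qualitative map from those. Induction by added retinoic acid is weaker evidence, since it cannot show what drives normal expression.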